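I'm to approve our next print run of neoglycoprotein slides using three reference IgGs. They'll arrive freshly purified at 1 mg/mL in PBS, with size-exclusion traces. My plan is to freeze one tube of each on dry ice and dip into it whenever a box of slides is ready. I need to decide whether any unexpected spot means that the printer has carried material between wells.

I could end up blaming the printer for my own storage. IgG refrozen in bare PBS picks up selective-looking false binding, more with every thaw, and good size-exclusion traces won't warn me. I'll cut that down by combining 400 µL of each antibody with 100 µL of 1 M trehalose, relabeling it 0.8 mg/mL and putting single-run aliquots at −80 °C. A little stays unfrozen for comparison on the first slides, especially at the dinitrophenyl and Kdo trisaccharide spots. Any signal seen only with thawed material goes down to the antibody, and I won't fail slides for it.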